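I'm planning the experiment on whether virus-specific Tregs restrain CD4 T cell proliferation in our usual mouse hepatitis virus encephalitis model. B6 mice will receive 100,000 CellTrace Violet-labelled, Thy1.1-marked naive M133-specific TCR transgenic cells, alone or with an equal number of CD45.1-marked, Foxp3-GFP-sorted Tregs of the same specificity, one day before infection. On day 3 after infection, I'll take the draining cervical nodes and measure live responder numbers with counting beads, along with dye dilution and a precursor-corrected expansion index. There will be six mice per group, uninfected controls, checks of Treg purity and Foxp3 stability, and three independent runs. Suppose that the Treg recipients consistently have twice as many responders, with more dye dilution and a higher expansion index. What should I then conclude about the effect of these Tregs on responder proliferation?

The cells you recover from a node are those that arrived or were born there, less those that died or left. That last term matters on day 3. Newly activated T cells are held in the node while CD69 is high and S1P receptor 1 is low, then regain the ability to leave after several divisions. Your harvest could fall just as the most divided responders are departing for the blood and, eventually, the brain.

Suppose the Tregs delay that departure, perhaps by slowing effector differentiation. Control nodes would lose their most divided cells while the nodes of Treg recipients kept theirs. You would see more responders, more dye dilution and a higher expansion index, even if division were unchanged or somewhat suppressed. Precursor correction cannot fix this, because it reconstructs the starting population only from the cells you recover. The three measurements would agree because they share the same sampling bias.

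Your design does deal with several other explanations. The congenic markers keep transferred Tregs out of the responder count, the beads exclude a mere shift in proportions, and the purity and Foxp3 checks make help from contaminating or converted effectors unlikely. Uninfected controls cover division unrelated to infection, and three consistent runs make chance a poor explanation. A real increase in proliferation remains possible, for example if Tregs weaken early viral control and leave more antigen available, but it would look just like retention in these samples.

I would conclude only that these Tregs increase the accumulation of divided responders in the draining nodes on day 3, leaving their effect on proliferation unresolved. I am confident about that limit, although delayed exit is only my leading suspicion. To settle the direction, repeat the comparison with and without FTY720, started after the responders have homed but before they begin to leave, and count responders in blood, spleen and brain alongside the nodes. If the advantage disappears or reverses when exit is blocked, and untreated Treg recipients have fewer responders elsewhere, retention is the likely explanation. If greater numbers and dye dilution persist under blockade, you will have a good case for enhanced proliferation.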